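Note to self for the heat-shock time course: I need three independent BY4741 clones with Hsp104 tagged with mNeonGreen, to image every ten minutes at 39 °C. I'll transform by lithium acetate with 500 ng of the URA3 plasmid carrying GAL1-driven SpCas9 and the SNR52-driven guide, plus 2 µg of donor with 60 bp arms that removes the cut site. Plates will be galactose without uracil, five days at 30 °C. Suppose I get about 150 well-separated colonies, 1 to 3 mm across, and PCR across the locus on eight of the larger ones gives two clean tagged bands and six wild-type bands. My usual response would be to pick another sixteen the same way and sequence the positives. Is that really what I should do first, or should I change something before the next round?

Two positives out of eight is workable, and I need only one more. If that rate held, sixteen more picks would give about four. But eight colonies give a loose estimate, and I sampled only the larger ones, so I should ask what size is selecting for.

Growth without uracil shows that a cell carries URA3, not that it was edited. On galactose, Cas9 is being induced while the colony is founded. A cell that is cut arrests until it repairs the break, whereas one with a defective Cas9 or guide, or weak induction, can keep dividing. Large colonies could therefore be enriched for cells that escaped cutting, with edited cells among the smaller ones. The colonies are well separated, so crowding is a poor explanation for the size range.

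Would such a bias actually threaten the next round? My two positives came from the larger colonies, so the one in four already includes whatever penalty comes with picking them. I have no result for the small ones, which might be edited cells that started late, but might equally be unedited cells being cut repeatedly, or petites. The size range alone gives me no reason to prefer them.

At one in four, the chance that sixteen more are all negative is 0.75 to the sixteenth power, or about 1%. Even if I was lucky and the true rate is only one in ten, I have about an 81% chance of finding the clone I need, and a miss costs just another round of PCR. The two clean bands also show that the donor integrates and that the longer product amplifies, so there is nothing to redesign.

I will pick another sixteen the same way. I will streak the positives to single colonies, since editing on the plate can leave a colony mixed, and sequence the tag and both junctions along with those of the first two. My three clones will each come from a different original colony.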